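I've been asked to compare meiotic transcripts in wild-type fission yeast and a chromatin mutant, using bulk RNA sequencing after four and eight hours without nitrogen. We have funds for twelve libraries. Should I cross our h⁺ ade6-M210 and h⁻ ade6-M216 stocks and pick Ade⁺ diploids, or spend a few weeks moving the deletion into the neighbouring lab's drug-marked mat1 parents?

The quick route selects on one locus, while the response I want depends on another. Whatever selection ignores is free to vary, and an extract averages over all the variants.

Here adenine selection leaves mat1 unguarded. Such diploids include cells that express one mating type or that mate, probably because switching continues. They should dilute meiotic transcripts and add mating transcripts. If their share differs between my strains, I could credit the chromatin factor with regulating both sets.

I'll take the slower route, after confirming that the parents are mat1-P H1Δ17 and mat1-M H1Δ17, which cannot switch, with natMX linked to one allele and hphMX to the other. The deletion goes into both under a third marker. I'll mate them on malt extract, streak onto yeast extract agar with both antibiotics the next day, and start every RNA culture from a fresh double-resistant colony.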